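How do you know that a label marks only what its name promises? Neuroscientists use the marker CX3CR1 to eliminate microglia, immune cells of the central nervous system, from mice. It also condemns macrophages in sensory nerve ganglia, so reduced pain immediately afterwards may owe something to either loss.

Marine biologists use PCR primers billed as specific to the diatom Pseudo-nitzschia. Taken to the Arctic, these pick up another genus, whose product looks ordinary enough to be tallied as an additional species. Each label has a wider membership than its reputation suggests.

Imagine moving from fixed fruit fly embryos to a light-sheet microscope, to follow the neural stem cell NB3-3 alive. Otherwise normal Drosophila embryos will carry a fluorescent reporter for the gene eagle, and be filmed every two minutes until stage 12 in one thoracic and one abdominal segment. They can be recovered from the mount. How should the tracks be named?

The reporter, like the primers, shows membership without giving identity. And there is an unexpected member: at stage 12, each thoracic half-segment has five Eagle-positive stem cells, while abdominal ones have four. The extra cell, provisionally NB3-4, occupies NB3-3's expected place. If the reporter shows it, naming by position will attach its history to NB3-3.

Whether a particular live reporter reveals all five needs checking. Fix each embryo straight after its last frame, stain for Eagle, Msh and Engrailed, and align the stained cells with the track ends. Put aside the two Engrailed-positive cells. Of the three left in the thorax, two should carry Msh, including NB3-4. Give the name NB3-3 only to the track ending on the Msh-negative cell, immediately lateral to NB3-4.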